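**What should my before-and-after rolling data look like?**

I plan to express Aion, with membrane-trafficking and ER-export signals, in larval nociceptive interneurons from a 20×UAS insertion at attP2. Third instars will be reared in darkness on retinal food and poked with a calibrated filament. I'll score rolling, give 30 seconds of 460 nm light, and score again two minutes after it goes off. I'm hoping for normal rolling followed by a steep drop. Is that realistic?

**Best answer**

Most people would worry about blue light itself provoking the larvae during scoring, but yours will have been off for two minutes, with the slowly closing channel still largely open.

What catches my eye is that you have two ways of getting more protein into the membrane, used at once. Efficient transport lowers the amount that a cell needs to make, so adding heavy synthesis can take you beyond the useful dose. The excess may have effects even while the tool is nominally off.

Your targeting signals supply the transport and your vector supplies the synthesis. Expect rolling to be low already at the first poke. Light may reduce it further, but the drop will have less room to show, and you could decide that these neurons matter less than they do. Nor would that drop vindicate the line, since impaired larvae can still respond to light.

Trafficking-enhanced Aion needs less expression than its parent. In this circuit 20×UAS impairs baseline nociception, and 5×UAS suffices for inhibition. Nobody knows why the defect arises, although dark conductance, stray light and cellular stress are candidates. Move the insert into pUAST-attB, keep attP2, and omit Syn21. Before any illumination, compare the dark-reared, retinal-fed larvae with parental and no-retinal controls. Once those match, run your protocol and look for clearly reduced rolling, though not its abolition.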